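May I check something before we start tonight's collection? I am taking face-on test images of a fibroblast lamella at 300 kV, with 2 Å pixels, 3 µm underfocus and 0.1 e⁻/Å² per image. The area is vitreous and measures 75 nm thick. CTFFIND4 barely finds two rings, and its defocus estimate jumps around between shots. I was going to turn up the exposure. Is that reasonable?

Yes, turn it up. Extra exposure disappoints when a lamella already receives around 1–9 e⁻/Å² per image, because the reach of the fit then follows thickness and thinner milling is the better bet. Your area is already very thin, and you are a factor of ten below the bottom of that range, so the images are simply starved of electrons. Set about 3 e⁻/Å², take a few shots on a spare patch, and fit the motion-corrected sums. Start collecting once more rings appear and the defocus estimate holds steady.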